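Sequencing antisense RNA is meant to reveal where trypanosomes fail to stop transcription. Yet libraries that keep nearly all non-ribosomal RNA miss local peaks that appear when only poly(A)-tailed molecules are read, probably because plentiful unchanged RNA swamps them. Any total can look quiet while one ingredient moves.

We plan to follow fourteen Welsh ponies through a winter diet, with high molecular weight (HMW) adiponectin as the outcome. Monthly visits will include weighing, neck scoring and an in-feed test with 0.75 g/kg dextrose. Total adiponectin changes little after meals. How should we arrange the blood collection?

Our reassurance concerns a whole, but our outcome is a part, whose movement the remainder could conceal.

| Trypanosomes | Ponies |
|---|---|
| All antisense RNA | Total adiponectin |
| Tailed fraction | HMW fraction |
| Termination defect | Glucose meal |

A response to the meal could thus pass for a dietary benefit. Unlike the RNA peaks, it is a signal we want to exclude.

The analogy supplies no direction, but the test is known to raise HMW adiponectin by roughly 20–50% in two hours, by an unknown mechanism. At every visit, withhold hay and concentrates for at least three hours, and draw HMW adiponectin immediately before the dextrose. Draw again at two hours for insulin and glucose, and never substitute that tube for a missing resting sample.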